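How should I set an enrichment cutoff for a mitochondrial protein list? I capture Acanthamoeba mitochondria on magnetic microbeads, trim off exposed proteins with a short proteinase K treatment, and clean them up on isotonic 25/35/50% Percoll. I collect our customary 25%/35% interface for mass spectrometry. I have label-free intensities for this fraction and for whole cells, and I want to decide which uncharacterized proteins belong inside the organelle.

Most people would start by choosing the ratio that best separates known mitochondrial proteins from contaminants. That assumes you sampled the main mitochondrial band, and you may have left it in the tube. Proteinase K can send intact mitochondria down to 35%/50%, probably by detaching buoyant scraps of other organelles. Your upper fraction could be rich in those scraps, and no cutoff will repair that.

Repeat the preparation, keeping part undigested. Stop the digest on ice with 0.5 mM PMSF, wash, and spin both portions on matching gradients at about 42,000 g for 60 minutes at 4 °C. Take about 2 mL from each interface through the tube wall. Blot all four fractions for mitochondrial and contaminant markers, and confirm that an intermembrane-space protein survived digestion. The evidence for the shift is limited to one strain, so let these blots choose your fraction.

Send that fraction for mass spectrometry, then calibrate the cutoff against known internal mitochondrial proteins. Leave surface proteins out of the reference set, since you have digested them.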